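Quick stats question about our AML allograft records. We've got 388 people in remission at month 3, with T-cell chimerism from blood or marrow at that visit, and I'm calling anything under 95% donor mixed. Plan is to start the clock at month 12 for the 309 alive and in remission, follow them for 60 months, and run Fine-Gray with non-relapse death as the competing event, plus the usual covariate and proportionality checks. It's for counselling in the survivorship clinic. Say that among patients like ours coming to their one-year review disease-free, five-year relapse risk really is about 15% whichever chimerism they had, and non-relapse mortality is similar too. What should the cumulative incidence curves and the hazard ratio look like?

One concern is that the 79 patients lost before month 12 may come disproportionately from the mixed group, leaving its more favourable members. That would matter if the estimate were presented as the prognosis from month 3, or as a causal effect. Here, however, counselling concerns patients who reach one year disease-free, exactly the population analysed. Chimerism was also measured before the clock starts, so there is no immortal time bias.

Precision is the more practical limit. Fifteen percent of 309 gives about 46 relapses with complete follow-up. If a third to a half of patients are mixed, the standard error of the log hazard ratio is roughly 0.3, enough to produce visible gaps between curves by chance.

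Both cumulative incidence curves should start at zero at month 12 and rise together, probably fastest early, to about 15% at 60 months, which is six years after transplant. The subdistribution hazard ratio should be near 1, with a rough 95% interval of 0.55 to 1.8 if centred there. Similar non-relapse mortality gives no reason for separation. The plan suits survivorship counselling, though it says nothing about first-year relapse and cannot exclude a moderate late difference.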